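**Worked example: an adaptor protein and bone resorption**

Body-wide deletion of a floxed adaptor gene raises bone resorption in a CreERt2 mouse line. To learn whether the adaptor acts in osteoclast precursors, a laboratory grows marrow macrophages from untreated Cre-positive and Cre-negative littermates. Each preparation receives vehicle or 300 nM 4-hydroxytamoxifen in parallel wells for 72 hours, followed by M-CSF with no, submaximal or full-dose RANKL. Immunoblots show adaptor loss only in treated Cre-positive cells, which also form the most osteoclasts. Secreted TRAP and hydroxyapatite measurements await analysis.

Osteoclast cultures can mislead when the gene was removed while the marrow was still in the animal. Precursors may then be primed or enriched by mutant surroundings, and this can account for an entire phenotype that appears intrinsic. Here the donors were untreated, and the adaptor disappeared only in the dish. The wells being compared came from the same marrow and share the same past. The ordinary analysis is therefore appropriate.

First, inspect the routine controls. Wells given M-CSF alone should contain essentially no osteoclasts, and viability should be comparable across conditions. The immunoblots already establish that the target itself was lost.

Second, average the replicate wells for each mouse and condition. Do this separately for TRAP-positive multinucleated cells, secreted TRAP and resorbed area. The number of mice is the sample size.

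Third, subtract each mouse's vehicle value from its treated value, keeping the RANKL doses separate. The submaximal dose is especially informative because a saturated response leaves little room for an increase.

Fourth, subtract the mean change in Cre-negative preparations from the mean change in Cre-positive preparations. This removes the effect of 4-hydroxytamoxifen itself. Obtain a confidence interval from a two-sample comparison of the per-mouse changes.

Finally, read the result directly. If the interval for osteoclast number lies above zero, report that deleting the adaptor in isolated macrophages increases differentiation, supporting a role within the lineage. State whether secreted TRAP and resorption agree. No further experiment is needed to exclude conditioning by a knockout host, because these cells never lived in one.

The conclusion has the usual scope of a culture experiment. It concerns what the adaptor does in precursors under these conditions. How much of the resorption in the living mouse follows from that action is a separate question, suited to a lineage-restricted Cre line.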